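Protein clumped onto silica beads can sit in trypsin all night at room temperature and still yield fewer identifications than a brief, hot digestion with a heat-stable enzyme. Possibly the cool clumps keep the enzyme outside.

RNA from sputum, meanwhile, can emerge from a DNA-removal column still carrying bacterial DNA. The bacteria probably survive a buffer intended for human cells, and breaking them with beads lets the column work. In both cases, a sound treatment seems to miss whatever remains shut away.

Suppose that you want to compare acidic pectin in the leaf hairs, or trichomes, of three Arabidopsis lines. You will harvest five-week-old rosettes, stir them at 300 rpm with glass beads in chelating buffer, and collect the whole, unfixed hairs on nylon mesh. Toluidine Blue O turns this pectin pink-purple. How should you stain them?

Here too, a reagent must enter something that has barely been disturbed. Such material responds slowly, so it seems to contain less than it does. The dye corresponds to the trypsin, and the hair to the clump. Borrow the few minutes customary for cut sections, and most hairs will look pectin-poor.

Unlike those examples, this one needs only patience. Vortexed trichomes mostly colour within five minutes, probably because they are injured, while stirred ones mostly stay pale at first but are pink-purple after an hour. Release every line identically, mix 20 µL of rinsed suspension with 20 µL of 0.02% aqueous dye, and leave the closed tube for 60 minutes in the dark at room temperature. If many hairs remain pale, stain longer before comparing the lines.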